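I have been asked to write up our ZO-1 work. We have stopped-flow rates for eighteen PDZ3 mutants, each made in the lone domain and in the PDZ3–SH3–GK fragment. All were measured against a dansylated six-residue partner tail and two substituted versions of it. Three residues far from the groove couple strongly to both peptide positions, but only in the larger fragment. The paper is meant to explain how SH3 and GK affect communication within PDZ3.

Before crediting SH3 and GK, I need a longer, natively extended peptide. Distal couplings can vanish on extension even when affinity barely moves, and my two peptide positions share one truncation and one dye, so their agreement cannot settle this. I will repeat those three cycles, plus near-zero controls, in both constructs, then compare fragment-minus-domain coupling between lengths with propagated errors. Differences that persist support a neighbor effect. Any that fade belong to the short-peptide complex. Evidence on how often maps converge is thin, so I must measure ours before writing a mechanism.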